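Negative selection from mouse blood containing platelet-bound neutrophils can yield far fewer cells from untreated donors than from platelet-depleted ones, so bleeding untreated mice can cost extra animals. The evidence is thin, both for the size of the gap and for how common these aggregates are.

A possible explanation is that the aggregates are discarded during selection. In general, a selection that captures one cell type tends to remove whatever is stuck to it. However, depletion might instead raise circulating neutrophil counts, for example through inflammation. Yield per mL alone cannot distinguish the two.

Where aggregates are common and yield stays limiting despite clean handling, deplete the donors' platelets before bleeding. This can give two to three times as many neutrophils per mL with no apparent effect on downstream assays, though that shouldn't be assumed for every readout. It adds an animal procedure and a bleeding risk, and yields may vary more.

The best regimen isn't established. A starting point from general practice is about 2 µg/g of anti-GPIbα antibody intravenously, several hours to a day before bleeding. Confirm more than 90% depletion using CD41, and monitor mice expressing human FcγRIIA for shock or thrombosis. Include isotype-treated donors in the first run, and compare yield per mL, neutrophil activation and your own readout.

The gain is apparently known only in FCGR2A-TGN mice, whose platelets carry human FcγRIIA, an IgG receptor that ordinary mice lack. Another strain or isolation protocol, including its kit and anticoagulant, might well behave differently. In such systems, start with untreated donors and check one routine isolation.

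Count Ly6G-positive cells and their CD41-positive share before and after selection. If recovery is poor but aggregates are rare in the starting blood, troubleshoot the kit and handling. If they are common and yield is limiting, pilot depletion. EDTA or P-selectin blockade, tried on a split sample, is a cheaper but unproven alternative where your assay allows.

Keep untreated donors when you already get enough cells, are counting neutrophils in whole blood, are studying native platelet-neutrophil aggregates, or need platelets from the same animal. Otherwise, use depletion when aggregates are common and yield stays limiting, and keep it if yield rises while activation and your readout are unchanged.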